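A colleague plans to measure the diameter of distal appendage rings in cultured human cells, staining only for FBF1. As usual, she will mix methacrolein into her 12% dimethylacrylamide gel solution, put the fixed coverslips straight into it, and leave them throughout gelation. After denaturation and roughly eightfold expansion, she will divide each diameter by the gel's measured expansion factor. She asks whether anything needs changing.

The methacrolein here is an ingredient of the gel solution. Undersized centrioles become a concern when it is applied for too long in a separate bath before gelation, which restricts expansion of the tubulin ring in some human cells denatured with urea/SDS. Her plan has no such bath, and methacrolein included in this gel allows full expansion. The price is less continuous tubulin staining, which does not matter when only FBF1 is imaged. She should keep her routine and divide the ring diameters by the measured gel factor.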